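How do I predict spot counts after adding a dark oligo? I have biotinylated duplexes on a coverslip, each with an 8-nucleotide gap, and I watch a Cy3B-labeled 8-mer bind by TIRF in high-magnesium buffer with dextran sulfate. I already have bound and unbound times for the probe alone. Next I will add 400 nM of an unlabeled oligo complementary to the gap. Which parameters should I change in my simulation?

**Best answer:** Change both the arrival rate and the bound time. Treating the oligo as merely filling vacant gaps can overestimate dwells, because 100–600 nM complement can shorten them markedly, even with no designed toehold, possibly by displacing the probe.

Titrate matched and single-mismatch oligos separately from zero to 600 nM, measuring mean dwell τ, event frequency and localizations per molecule. Expect much weaker suppression with the mismatch. Try fitting 1/τ = 1/τ₀ + kC against concentration C, and simulate with your fitted k. Results differ between labs, so check yours, and keep τ fixed only if it measures flat.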